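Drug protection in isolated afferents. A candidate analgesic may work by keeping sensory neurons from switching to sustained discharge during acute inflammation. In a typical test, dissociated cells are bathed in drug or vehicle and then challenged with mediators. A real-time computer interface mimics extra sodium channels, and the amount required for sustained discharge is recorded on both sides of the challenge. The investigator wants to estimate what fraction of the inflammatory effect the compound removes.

The customary design targets small neurons as likely nociceptors, but these cells are already so near repetitive firing that their threshold can hardly drop. Even complete protection may then be indistinguishable from vehicle. Neurons larger than 30 µm begin further away and commonly lose about half their threshold or more.

Build the experiment around larger cells that fire transiently and convert when conductance is added. Before and during the challenge, set the membrane to −65 mV and titrate the conductance until a two-second step at the current rheobase yields more than three spikes. Recheck rheobase as you go, since fixed steps and ramps test another property. Normalise to capacitance, assigning zero where mediators alone are sufficient.

Subtract the second value from the first to obtain Δ, avoiding logarithms because zeros are valid. With comparable baselines, the fraction blocked is 1 − mean Δ(drug)/mean Δ(vehicle).

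Support for the size difference is narrow, so verify it in your preparation. If the drug's target occurs only in small neurons, keep them and use more cells or another readout.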